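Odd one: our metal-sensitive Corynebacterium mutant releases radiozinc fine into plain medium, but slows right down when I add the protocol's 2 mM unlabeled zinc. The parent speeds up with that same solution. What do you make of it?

My best bet is that 2 mM zinc is overloading and poisoning the mutant. In the parent, cold zinc does what a chase should, displacing bound label, blocking its recapture and possibly inducing export. But a chase is also a dose, and near its inhibitory concentration a sensitive strain can take in more than it can export and lose the energy needed for efflux. The parent's response argues against a badly made solution.

Overload can also cause isotope dilution inside the cell. If the mutant has only a low-capacity export route, incoming cold zinc swamps it, so less label leaves even if total zinc efflux holds steady. Less likely, zinc is precipitating with medium phosphate or clumping the mutant, trapping released label on the filter.

I'd first find each strain's half-inhibitory zinc concentration for growth (IC50) in the chase medium. Then split one loaded batch of each strain into 0, 10, 50, 250 and 2,000 µM zinc, going lower if the mutant needs it, and sample at about 0, 2, 5, 10, 20 and 40 minutes. Run unlabeled cultures alongside for total cell zinc by ICP-MS before and after the chase, plate counts and a quick energy readout, such as ATP or oxygen consumption. Colonies alone can miss reversible inhibition. Include a cell-free tube with tracer and 2 mM zinc, filter it the same way, and check its pH.

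If release slows while total zinc soars, that dose is overloading the cells. Falling energy points to toxicity, while normal energy favors isotope dilution, and both can occur together. Either way, chase both strains lower, starting around a tenth of the mutant's IC50 while keeping a large excess over the tracer. A weak chase allows some recapture, so treat the result as a net rate. Counts on the cell-free filter mean precipitation, which you can reduce with less zinc and a MOPS-buffered medium using glycerophosphate. A brief wash with 1 mM EDTA also helps separate surface label from internal zinc.

If no zinc dose works cleanly, chase both strains in plain medium with about 0.1 to 1 mM EDTA to prevent recapture, after checking that they tolerate it. Keep the 2 mM result, though, since release that looks normal until zinc is high would fit a defect in high-capacity export.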